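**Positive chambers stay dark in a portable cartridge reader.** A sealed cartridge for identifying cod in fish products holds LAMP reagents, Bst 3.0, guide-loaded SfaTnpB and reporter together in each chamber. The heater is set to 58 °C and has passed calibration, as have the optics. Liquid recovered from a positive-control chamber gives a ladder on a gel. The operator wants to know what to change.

**Likely cause:** The chamber is too hot for detection. A ladder confirms only amplification. Each activated nuclease cleaves many reporters, so cooler chambers can glow with too little product to see on a gel.

**Remedy:**

1. Run cartridges from 42 to 54 °C in 2 °C steps, pairing about 1,000 target copies with a blank. Rank settings by fluorescence above the blank. Simply dropping to 55 °C, which isolated SfaTnpB tolerates, is unlikely to help.
2. Test cleavage on equal portions of heat-inactivated amplicon with primers, polymerase, both or neither. Load less of whatever inhibits.
3. Retest the cooler settings with the revised filling, down to a few copies per microlitre. Keep the setting that reliably detects the least template in a fixed time with dark blanks. Widen the scan if an end setting wins.
4. Compare calls on cod and related fish with qPCR, as cooling may increase mispriming.

**What to expect:** About 48 °C for 40 minutes is plausible. Evidence is limited, and absent below 46 °C, so verify it in your cartridge.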